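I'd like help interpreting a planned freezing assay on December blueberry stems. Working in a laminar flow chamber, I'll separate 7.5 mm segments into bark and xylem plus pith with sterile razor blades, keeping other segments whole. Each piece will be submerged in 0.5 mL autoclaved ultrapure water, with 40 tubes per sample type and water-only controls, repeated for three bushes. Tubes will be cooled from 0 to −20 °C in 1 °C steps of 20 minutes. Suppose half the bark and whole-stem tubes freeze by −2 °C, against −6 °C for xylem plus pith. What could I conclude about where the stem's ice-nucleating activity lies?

Your pieces are matched by length, so bark and xylem plus pith will differ somewhat in mass, and larger samples tend to freeze warmer because they contain more nuclei. For that to explain the result, there would have to be far more bark than inner tissue. In a woody stem, the two are likely to be within a few-fold of each other, with the inner tissue often heavier. Since nucleus numbers usually rise steeply with cooling, such a difference is very unlikely to produce a 4 °C gap. Equal lengths also suit your question, because they show what each tissue contributes to a given stretch of stem.

Provided the water controls stay liquid over this range and the three bushes agree, you could conclude that the stem's most active ice nuclei lie in the bark fraction. Bark alone reproduces the whole stem's freezing at −2 °C, to within your 1 °C resolution, while removing it lowers the median to −6 °C. Xylem plus pith has weaker activity and contributes little to initiating freezing in these December segments.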